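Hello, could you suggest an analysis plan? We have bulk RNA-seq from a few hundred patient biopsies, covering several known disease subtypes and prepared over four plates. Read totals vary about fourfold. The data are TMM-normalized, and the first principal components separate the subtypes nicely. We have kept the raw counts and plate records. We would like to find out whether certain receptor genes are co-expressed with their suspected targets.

Start by checking individual genes, because your PCA can miss depth dependence. TMM applies one factor per sample, so genes that respond disproportionately to depth can retain trends that fake or obscure a relationship.

1. Calculate L, the log library size, from filtered raw counts. Correlate each normalized gene with L using Spearman's method. Absent dependence, about 95% fall within ±2/√n for n samples.
2. Plot each receptor A and target B against L. Compare rAB with the partial correlation, (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)]. A large shift means depth affects your answer.
3. If dependence is negligible, keep TMM. Otherwise, run RUV-III on log raw counts, starting with housekeeping genes as negative controls. Within each subtype and plate having at least 12 samples, average the three largest and three smallest libraries separately to form a pseudo-replicate pair. If groups are too small, regress each gene on L instead.
4. Remove the fewest factors that clear the dependence while preserving subtypes, since correction can erase biology tied to depth. Recalculate the correlations and verify key pairs on another platform.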